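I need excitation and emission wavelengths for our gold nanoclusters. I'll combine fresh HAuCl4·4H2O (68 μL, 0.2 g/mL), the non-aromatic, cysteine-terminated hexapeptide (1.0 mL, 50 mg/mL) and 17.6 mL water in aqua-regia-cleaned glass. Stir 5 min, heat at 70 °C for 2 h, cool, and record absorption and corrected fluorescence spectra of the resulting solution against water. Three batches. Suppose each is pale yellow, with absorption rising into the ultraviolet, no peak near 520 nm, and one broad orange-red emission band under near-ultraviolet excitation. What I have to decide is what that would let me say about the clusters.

Reading excitation and emission maxima from a solution is a method developed for pure, dilute molecular dyes. It assumes that one kind of emitter dominates and that the sample absorbs little of the exciting light.

The first assumption deserves examination because this product is unpurified. The quantities give about 1.8 mM gold and roughly 5 mM peptide, so oxidised peptide and gold(I) thiolates probably accompany the clusters. To change the interpretation, these would have to supply much of the orange-red emission. A non-aromatic peptide and its disulfide have no suitable chromophore, and small dissolved gold(I) complexes generally emit weakly. Aggregated gold(I) thiolates can emit, but that chemistry is also part of the luminescent shell of such clusters. Several similar cluster sizes could share one broad band, which limits structural claims without invalidating the measured wavelengths. Nothing here suggests a separate competing emitter.

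The second assumption is less secure, since millimolar gold can absorb enough ultraviolet light to distort the excitation maximum, even after instrumental correction. Measuring an aliquot diluted to an absorbance below about 0.1 addresses this. The effect on the distant orange-red band should be small.

The results would support reproducible formation of luminescent, peptide-protected gold nanoclusters. The pale colour and absent 520 nm plasmon indicate cores below roughly 2 nm, with no appreciable population of larger nanoparticles. The excitation and emission maxima can be reported as the preparation's working wavelengths, although they do not establish an exact size, atom count or purity.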